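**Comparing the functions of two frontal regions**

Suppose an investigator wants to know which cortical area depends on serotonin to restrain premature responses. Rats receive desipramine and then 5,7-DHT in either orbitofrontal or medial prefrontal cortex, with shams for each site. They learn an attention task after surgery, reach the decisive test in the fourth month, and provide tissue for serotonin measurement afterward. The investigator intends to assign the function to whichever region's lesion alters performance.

This inference requires both regions to be depleted during the test. Each loses roughly 80 to 90% of its serotonin by three weeks, but local infusion largely spares the raphe cell bodies, allowing recovery. After about three months, orbitofrontal levels can match shams while medial prefrontal levels remain partly reduced. An apparent division of function could therefore reflect unequal recovery.

Train the rats before surgery and move the decisive test to about week three. For each region, prepare a separate cohort with identical infusions and its own shams, and collect it as that test starts. Compare raw concentrations with those shams, since neighboring cortex can itself change.

Base the assay's power on this early deficit. Approximately 16 × (SD/difference)² + 1 rats per group gives 80% power at a two-sided alpha of 0.05, before attrition. Expect any late orbitofrontal assay to be near sham, and do not treat that as surgical failure.

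These timings rest on limited evidence from male rats of one strain. Pilot them under other conditions, and add a second collection if testing is prolonged.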